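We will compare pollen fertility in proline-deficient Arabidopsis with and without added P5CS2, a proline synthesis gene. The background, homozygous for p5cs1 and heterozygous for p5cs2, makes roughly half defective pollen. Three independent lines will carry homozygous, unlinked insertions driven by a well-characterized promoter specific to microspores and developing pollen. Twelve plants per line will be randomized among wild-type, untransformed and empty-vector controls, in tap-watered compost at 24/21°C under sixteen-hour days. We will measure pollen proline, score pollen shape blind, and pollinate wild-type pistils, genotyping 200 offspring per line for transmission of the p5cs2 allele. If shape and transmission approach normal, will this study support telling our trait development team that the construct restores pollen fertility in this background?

Every pollen grain in this background carries p5cs1, and half also inherit p5cs2, which accounts for the defective half. A homozygous insertion puts the construct into every grain. If it works, paternal transmission of p5cs2 should therefore climb from near zero towards 50%.

I wonder first about the promoter, which could have some activity in the tapetum or vegetative tissue. Those tissues outweigh the microspores, and proline can move between cells, so even weak expression there might contribute to rescue. That would matter for a claim that pollen must make its own proline. The trait team will only be told that the construct restores fertility, however, and that holds wherever the proline is made.

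Next, grains could look normal and still fail to fertilize. The crosses test this directly, since rescued grains must compete with siblings carrying a working native P5CS2. With 200 offspring, the standard error near 50% is about 3.5 percentage points. Grains siring offspring at 90% of their siblings' rate would give 0.9 divided by 1.9, or 47% transmission, which would pass as normal but still represents substantial restoration. Grains performing half as well would give 33%, which is clearly distinguishable. Accidental selfing of the wild-type mothers would lower transmission, so it could not manufacture success.

Could something besides the added gene produce the improvement? Heat, drought and salt alter proline metabolism, but these conditions are mild, and the randomized untransformed and empty-vector plants share them. A fortunate insertion site is implausible across three independent lines. Because the insertions are homozygous and unlinked, p5cs2 also cannot gain transmission merely by travelling alongside one. Blind scoring protects the shape comparison, and the proline measurements check the expected biochemical effect.

I am confident that near-normal shape and transmission, set against these controls, would support telling the team that the construct restores pollen fertility in this background. The study can go ahead as designed.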